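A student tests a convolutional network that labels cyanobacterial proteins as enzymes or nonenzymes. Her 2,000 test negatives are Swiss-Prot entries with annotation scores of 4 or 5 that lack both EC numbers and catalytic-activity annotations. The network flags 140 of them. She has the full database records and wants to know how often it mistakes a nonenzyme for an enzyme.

Question 1. Why might 7% be the wrong answer?

Even well-annotated negatives can include enzymes. The observed rate equals (1 − c)f + cs, with c the enzyme fraction, s the share of those flagged, and f the true false-positive rate. Supposing c = 0.10 and s = 0.43, f would be only 3%. Her actual values must come from her data.

Question 2. How should she find out what her negatives contain?

She should grade all current records without seeing predictions, checking first for inhibitors, pseudoenzymes and noncatalytic subunits. Explicit EC, reaction or catalytic Gene Ontology annotations earn "enzyme." Name, family or tentative evidence earns "likely enzyme." A recognized noncatalytic role without catalytic evidence earns "nonenzyme." Everything else is "uncertain."

Question 3. What should she report, and how should she read it?

She should give each grade's size, mean probability and flagged fraction, plus the overall rate and the rate for nonenzymes and uncertain proteins combined. Flags concentrated in the enzyme grades suggest faulty labels, whereas flags on supported nonenzymes are probably the network's mistakes.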